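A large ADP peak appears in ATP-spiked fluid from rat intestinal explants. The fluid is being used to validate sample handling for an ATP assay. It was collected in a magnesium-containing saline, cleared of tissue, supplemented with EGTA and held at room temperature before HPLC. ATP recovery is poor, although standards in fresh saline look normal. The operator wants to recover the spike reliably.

Suspect the EGTA. With magnesium available, calcium chelation can speed ATP hydrolysis and halt ADP hydrolysis by enzymes shed from bladder lamina propria, contrary to expectations from NTPDase1. Evidence elsewhere is inconsistent, so test your intestinal fluid. Wash its enzymes identically into normal buffer and magnesium buffer with 5 mM EGTA. Follow 2 µM etheno-ATP and etheno-ADP separately for an hour at 37°C. Faster ATP loss with stalled ADP loss confirms the pattern. Meanwhile, quench samples promptly in cold pH 4 buffer and recheck recovery.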